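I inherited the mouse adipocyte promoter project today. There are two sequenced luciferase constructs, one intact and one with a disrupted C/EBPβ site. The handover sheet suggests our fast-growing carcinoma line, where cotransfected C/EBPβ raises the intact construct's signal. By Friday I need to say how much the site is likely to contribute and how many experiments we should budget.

I can't name an effect until I know these cells activate through the site. The cotransfection doesn't settle that, since excess factor can raise a promoter indirectly.

HPV reporters are my warning. Losing an activating C/EBPβ site can cost about three quarters of the signal in HeLa and almost nothing in C33A, which nevertheless responds to added factor. Its shortage of the SWI/SNF ATPases BRM and BRG1 might be why. That evidence is thin and varies between labs, so I need my own comparison and won't borrow those numbers.

First I'll blot for BRM, BRG1 and the activating LAP and inhibitory LIP isoforms of C/EBPβ. Then I'll pilot both constructs in our line and differentiating 3T3-L1 cells, alongside an established activating-site mutant and its parent. If that control drops only in 3T3-L1, the project moves there.

Only then can I budget roughly n = 8(s/d)² + 2 independent experiments, for 80% power at two-sided 5%. Here s is that host's pilot standard deviation of log2(mutant/wild type), and d is the log2 effect I want to detect.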